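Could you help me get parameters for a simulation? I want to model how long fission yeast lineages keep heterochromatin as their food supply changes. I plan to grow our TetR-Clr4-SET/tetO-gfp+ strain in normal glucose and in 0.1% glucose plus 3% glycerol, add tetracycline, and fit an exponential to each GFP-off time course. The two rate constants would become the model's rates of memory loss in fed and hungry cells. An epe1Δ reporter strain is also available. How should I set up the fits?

The low-glucose fit won't give you a rate of memory loss, so plan the model without that number.

Low glucose lowers Epe1 and increases silencing just outside the native mating-type boundary. Even so, it weakens silencing of your reporter before tetracycline is added. Your two curves would describe cells released from different states, and the simulation would treat the whole difference as inheritance.

I would proceed as follows.

1. Measure the starting states. Before adding tetracycline, run the low-glucose culture beside the wild-type reporter in normal glucose, with the same cytometer settings and size gate.
2. Overlay the complete GFP distributions, and repeat with independent cultures. Expect a shift toward higher GFP in low glucose. If it is reproducible, you cannot model the two starts as equal.
3. Report that shift as an initial silencing defect of this reporter, and state that the assay leaves inheritance in low glucose unresolved.
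4. Don't try to absorb the defect into the fit. In F(t) = A × exp(−kt), giving each condition its own A amounts to dividing by its starting off fraction. That adjusts the height of the curve without making the starting chromatin equivalent.
5. Don't read a smaller k as better memory. Silencing does decay more slowly in low glucose, but the cells also appear to grow more slowly. Replication dilutes histone marks, so fewer divisions can give the look of better inheritance.
6. Run wild type and epe1Δ in normal medium as the standard release experiment. Those curves do report on memory, but epe1Δ cannot supply the value for hungry cells.

Take your fed-cell parameter from wild type in normal glucose. Leave the hungry-cell rate as a free parameter, and show how the predictions change when it is lower than, equal to or higher than the fed rate.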